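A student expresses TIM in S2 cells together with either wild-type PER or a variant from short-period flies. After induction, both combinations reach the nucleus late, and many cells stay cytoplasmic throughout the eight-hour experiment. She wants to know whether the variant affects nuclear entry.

**Do the matching curves rule out an effect?**

No. Some sublines appear short of importin α1, which imports TIM and its passenger PER. That shared bottleneck could mask differences.

**What should she do first?**

She should test wild type with cotransfected full-length importin α1 versus empty vector. If importin makes entry earlier or more complete, she should compare variants with it, keeping unsupplemented wells because excess might hide subtle defects.

**Does her lag measure clock timing?**

It may not, since importin α1 does not appear to limit period in flies. Clock claims require confirmation in pacemaker neurons.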